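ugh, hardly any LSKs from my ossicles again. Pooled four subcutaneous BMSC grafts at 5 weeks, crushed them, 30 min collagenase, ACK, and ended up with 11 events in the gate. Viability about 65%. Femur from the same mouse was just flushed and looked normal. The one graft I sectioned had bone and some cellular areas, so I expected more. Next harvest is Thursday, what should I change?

Most likely there isn't much marrow in them yet. Five weeks can be early for BMSC grafts, cellular areas can just be fibrous stroma or inflammatory infiltrate, and 8 to 12 weeks is a better bet. Your prep may also be losing cells, which a flushed femur can't reveal.

Before Thursday, compare that section with native marrow, looking for sinusoids, megakaryocytes and mixed erythroid and granulocytic precursors, since inflammation also packs cavities with cells. If they're missing, postpone if you can. Also check your live CD45+ count: at roughly 0.1 to 0.3% LSKs, 11 events is what 4,000 to 11,000 normal marrow cells would give.

If you go ahead, I'd do this:

1. Flush one femur and put the other through the full ossicle protocol, ideally scaled down to similar cell numbers.
2. Trim the grafts, note which are red inside, and crack them gently in cold PBS with 2% FBS. Rinse repeatedly and keep the released cells on ice, since hard grinding could explain your viability.
3. Digest only the leftover fragments, in about 1 to 2 mg/mL collagenase with DNase for 15 to 20 minutes at 37°C. Stain this fraction separately, because contaminating proteases can reduce c-Kit staining.
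4. Skip ACK, or limit it to one minute, and exclude red cells with Ter119 and CD45.
5. Minimize washes, use serum-coated tubes, add counting beads and acquire the whole sample. Set gates on the processed femur.

If the processed femur also loses LSKs or viability, fix the prep. If it looks fine and the ossicles have few CD45+ cells, you need older grafts or more of them. Plenty of CD45+ cells, but almost all mature myeloid, suggests inflammation rather than established marrow.

If older grafts are still empty, try earlier-passage BMSCs or a BMP-2 ossicle as a positive control. Fix one graft on Thursday regardless, so you have histology even if the counts are too low to use.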